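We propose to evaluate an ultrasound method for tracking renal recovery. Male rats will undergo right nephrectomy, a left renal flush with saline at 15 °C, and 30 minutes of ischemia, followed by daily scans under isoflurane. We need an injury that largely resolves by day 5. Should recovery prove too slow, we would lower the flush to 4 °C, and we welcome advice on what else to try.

The fallback adjusts the temperature of a replacement fluid while leaving its composition alone. Cold cannot be counted on to offset an unsuitable medium: when ion pumps fail, cells deprived of blood's buffering probably swell, chilled or not. Here the saline itself may prevent the recovery you hope to image. A second disappointing series could then persuade you that 30 minutes is too long, or that the scans miss healing.

Saline can be similarly damaging at 4 and 15 °C, producing worse and longer injury than warm clamping with the blood left in. I would therefore drop the flush first. Clamping alone for 30 minutes usually gives falling creatinine by day 3 and resolution of necrosis around day 5, which is the course you want. If imaging requires washout, try the preservation solution HTK at 4 °C, where it does best.

Findings are inconsistent across laboratories, so please budget for a pilot of saline, HTK and unflushed kidneys with equal ischemia times. Confirm recovery by creatinine on days 1, 3 and 5, and by histology on days 3 and 5, before judging the scans.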